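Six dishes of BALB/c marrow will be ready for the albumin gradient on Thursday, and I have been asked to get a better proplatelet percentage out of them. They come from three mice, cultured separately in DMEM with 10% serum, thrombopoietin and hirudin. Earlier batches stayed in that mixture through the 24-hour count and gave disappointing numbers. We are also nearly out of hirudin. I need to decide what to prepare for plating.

My first thought was to borrow hirudin and make more complete medium. But marrow cells mainly need that additive when serum is present, and the serum itself is probably holding my percentage down. Proplatelets form almost solely during G1, where starvation seems to keep mature cells, and starvation raises formation even with no hirudin.

The dishes can stay as they are until Thursday, since stopping endomitosis now might leave the cells less polyploid. I'll warm plain DMEM beforehand, rinse the gradient fraction gently without serum, and plate it in that DMEM right away.

Not every lab sees the benefit, so the remaining hirudin goes into complete-medium controls from each mouse. Thrombopoietin will be identical on both sides. From hourly pictures over the next 24 hours, I'll work out what percentage of all megakaryocytes carry beaded extensions, then verify those with tubulin staining.

I'll adopt the change if the actual number of extending cells rises and survival holds up. A higher percentage caused by losing round cells would be no use to me.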